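To count bacteria with an active enzyme, microbiologists check whether a variable DNA repeat leaves its gene in frame. Yet an in-frame repeat can add one amino acid that abolishes activity, for unknown reasons, so the count runs high.

Gene editors similarly count corrected cells using a fluorescent reporter with its own promoter. Cells can glow while making almost no corrective protein, possibly because that promoter suppresses the native one. Both readouts confirm a prerequisite and miss failures beyond it.

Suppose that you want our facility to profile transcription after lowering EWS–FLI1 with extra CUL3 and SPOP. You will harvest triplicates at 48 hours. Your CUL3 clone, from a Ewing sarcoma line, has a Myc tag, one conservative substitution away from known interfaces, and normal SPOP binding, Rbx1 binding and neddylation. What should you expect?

Like the reading frame and the glow, assembly establishes only that success is possible. EWS–FLI1 might never fall, and you could misread unchanged transcripts as independent of it.

A conservative substitution can pass all three checks and still impair degradation, apparently by weakening SPOP's binding to substrate. E358Q behaves this way, though your variant may not.

Before submitting RNA, compare EWS–FLI1 levels with vector, wild type and variant at matched expression. Measure substrate recovered per SPOP in pull-downs after brief proteasome inhibition. Also deplete CUL3 and SPOP separately in the source line, beside wild-type lines. Substrate should rise wherever the ligase works.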